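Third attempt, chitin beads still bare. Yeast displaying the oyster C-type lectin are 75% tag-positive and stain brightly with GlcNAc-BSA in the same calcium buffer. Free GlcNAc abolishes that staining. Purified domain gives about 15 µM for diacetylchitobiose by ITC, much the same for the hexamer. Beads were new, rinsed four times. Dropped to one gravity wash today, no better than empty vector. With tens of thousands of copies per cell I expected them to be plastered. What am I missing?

My best bet is that your lectin recognizes terminal, nonreducing GlcNAc, which untreated chitin beads barely offer. Partially digest them with chitinase to create new ends. C-type sites typically bind the 3- and 4-hydroxyls through calcium, and chitin's internal residues have the 4-position tied up in the linkage. Your ITC fits, since dimer and hexamer each have one nonreducing end. GlcNAc-BSA is covered in terminal sugars, whereas copy number buys little avidity on beads with few reachable ends.

Conditions need testing, but try 0.1 to 1 mg/mL Trichoderma viride chitinase at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash thoroughly, since released sugars compete. Rotate cells with digested or untreated beads for an hour in your calcium buffer and wash once gently, including empty vector and 50 to 100 mM free GlcNAc controls. Choose the mildest digestion giving specific binding to intact beads.

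If that fails, coat streptavidin beads with biotinylated GlcNAc-BSA or GlcNAc-polyacrylamide, and check two less likely causes:

- The bead surface may be deacetylated or inaccessible. Yeast displaying a domain that binds along chitin chains should coat good beads. If they don't, change supplier.
- The lectin may sit too close to the cell wall to reach a solid surface. Suspect this if GlcNAc-coated beads also fail, and lengthen the linker.

Competable binding only to digested or coated beads supports end recognition and gives you a working assay. To confirm it, try LacNAc by ITC or competition, since capping GlcNAc's 4-position should greatly weaken binding. I wouldn't spend a fourth attempt on wash conditions, and your GlcNAc-BSA stain already works as a fallback readout.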